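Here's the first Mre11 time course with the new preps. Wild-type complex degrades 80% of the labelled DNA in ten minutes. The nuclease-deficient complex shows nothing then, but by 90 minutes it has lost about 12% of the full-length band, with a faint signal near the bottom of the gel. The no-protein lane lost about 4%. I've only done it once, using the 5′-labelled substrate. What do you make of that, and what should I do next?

The mutant looks strongly impaired, as expected. An eight-point excess over background in one experiment could be loading variation, but the faint product, if absent without protein, suggests a trace contaminating nuclease. Residual Mre11 activity is less likely. If the label is 32P, a phosphatase could also be releasing it.

Repeat in triplicate at 0, 10, 30 and 90 minutes with matched no-protein controls, quantifying product as a fraction of each lane. Include magnesium without manganese: Mre11's exonuclease needs manganese, so persisting activity points to contamination. A 3′-labelled substrate would help distinguish label removal from degradation.

If it reproduces, run gel filtration and see whether activity tracks the complex, keeping the clean fractions. For ten-minute assays, this prep already looks a usable negative control.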